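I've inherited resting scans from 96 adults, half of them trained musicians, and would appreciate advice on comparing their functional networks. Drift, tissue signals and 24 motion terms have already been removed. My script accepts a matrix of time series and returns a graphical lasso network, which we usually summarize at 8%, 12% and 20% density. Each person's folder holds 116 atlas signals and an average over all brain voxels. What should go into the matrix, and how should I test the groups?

Your matrix should contain 116 columns of residuals. Obtain them by fitting x = a + b·g + e to each atlas signal, where g is the voxel average.

It is tempting to make g column 117 and let partial correlation account for it. However, the metrics' relationships with motion can be expected to stay as they were, whereas removing g beforehand weakens them. Nor will the estimator protect you unaided. All three of your densities fall in its motion-sensitive band of about 5–25%, and only above that does the sensitivity largely disappear.

Build a second set of networks without global regression, since that step can distort group contrasts. In both sets, tune individual penalties to matched densities over roughly 2–50% and correlate each metric with mean framewise displacement. Compare those correlations using a paired bootstrap over participants. The evidence behind this advice is slim, so that check matters.

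Finally, fit metric ~ musicianship + mean displacement + mean connectivity, the last being each person's average pairwise correlation. If musicians systematically lie stiller, adjustment may also remove some real difference.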